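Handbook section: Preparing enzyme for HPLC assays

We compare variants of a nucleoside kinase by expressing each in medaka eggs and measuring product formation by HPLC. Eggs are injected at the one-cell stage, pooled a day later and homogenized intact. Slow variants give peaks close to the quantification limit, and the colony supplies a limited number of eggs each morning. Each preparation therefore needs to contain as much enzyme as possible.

1. Clone each variant behind ef1αA in a Ds plasmid, fused to luciferase-EGFP if tolerated. Cytoplasmic tests make β-actin plasmid and capped mRNA look about as good, but neither improves much in yolk, where ef1αA beats β-actin about fivefold.
2. Combine plasmid at 10 ng/µL with Ac transposase mRNA at 100 ng/µL. Doubling the DNA kills more eggs without raising expression.
3. Inject 2–4 nL into the yolk. This is the decisive step with ef1αA. Intact eggs include protein made outside the embryo, so customary cytoplasmic injection forfeits around 70% of attainable activity.
4. Allow 25% extra eggs for lower survival. Yield per injected egg should still roughly triple.
5. Collect fluorescent eggs after one day at 28°C, because activity then falls. A glowing yolk indicates success.
6. Homogenize 40 eggs, yolk included, in 50 µL of buffer and clear the lysate. Subtract uninjected background and divide product formation by luciferase from the same lysate to correct for expression.
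7. Check both sites by HPLC for each new enzyme, since support for these ratios is limited to one reporter and strain.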